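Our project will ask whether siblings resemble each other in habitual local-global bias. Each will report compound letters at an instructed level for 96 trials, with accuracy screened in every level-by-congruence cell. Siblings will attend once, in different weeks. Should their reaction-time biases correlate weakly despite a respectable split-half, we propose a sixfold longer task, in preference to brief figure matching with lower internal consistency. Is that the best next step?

Review: Answering at the wrong level would be the usual suspect, but your accuracy screen should catch it.

My concern is that quality is judged wholly within a sitting. More observations from one run cannot average away an influence common to all of them. Resampling one run of a randomly initialised brain-image denoiser similarly leaves its run-to-run swings unseen. Here each visit is a run, probably with its own passing state, so you could polish the split-half and still wrongly dismiss family resemblance.

Lengthened directed tasks reach split-halves of 0.8–0.9 while retest stays around 0.3–0.4. Undirected matching can look worse internally yet retest near 0.7, even, on early evidence, by reaction time. Its few trials make even a corrected split-half an unsafe ceiling. Make matching your fallback: interleave 32 free-choice and 32 single-match trials, and test everyone twice before interpreting sibling correlations.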